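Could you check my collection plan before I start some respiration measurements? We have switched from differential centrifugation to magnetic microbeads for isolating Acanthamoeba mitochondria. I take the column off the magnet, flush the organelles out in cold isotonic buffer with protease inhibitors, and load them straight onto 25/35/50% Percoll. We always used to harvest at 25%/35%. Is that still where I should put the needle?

Yes, harvest at 25%/35%. The time to expect a different position is when mitochondria have been treated with proteinase K ahead of the spin. That can lower them to 35%/50%, apparently by cutting away light membrane fragments that help them float. Yours go directly from column to gradient with no digestion, so those attachments remain. The microbeads themselves do not change which interface the mitochondria reach. Withdraw about 2 mL at your customary position, add 12 mL of isotonic buffer, pellet at 15,000 g for 10 minutes, and proceed to respirometry.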